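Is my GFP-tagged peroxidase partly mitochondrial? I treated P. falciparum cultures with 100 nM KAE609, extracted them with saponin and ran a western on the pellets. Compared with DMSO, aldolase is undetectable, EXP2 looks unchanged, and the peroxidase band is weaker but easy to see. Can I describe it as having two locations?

Not yet. A cytosolic enzyme can outlast aldolase at 100 nM and still wash out at 1 µM, where mitochondrial signal can persist. Run DMSO, 100 nM and 1 µM for 2 h on synchronized 30–34 h trophozoites in normal-sodium medium, using saponin validated for drug-dependent aldolase release. If aldolase ever stays, troubleshoot stage and saponin first. Decide from GFP/EXP2 at 1 µM relative to DMSO, and image any remainder with a mitochondrial marker. Evidence for this dose is narrow, so check that a cytosolic version of your peroxidase clears.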